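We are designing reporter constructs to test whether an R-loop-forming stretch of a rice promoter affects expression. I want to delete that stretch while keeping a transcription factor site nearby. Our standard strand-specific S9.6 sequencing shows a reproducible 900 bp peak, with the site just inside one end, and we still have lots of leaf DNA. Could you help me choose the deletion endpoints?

Ordinarily one would delete the whole peak, but standard restriction digestion inflates peaks, so your site may lie outside the hybrid. Remap before designing anything. Use 5 U of mung bean nuclease in a 100 µl reaction, overnight at 37 °C. It digests the displaced strand and opens the junctions, leaving hybrids mostly whole. Avoid swapping in S1, whose shifted edges and less reliable stranded signal could misdirect your deletion. Follow with extraction, sonication, S9.6 enrichment and single-stranded library sequencing. Design around the read-start pileups, allowing a margin because edges vary among cells.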